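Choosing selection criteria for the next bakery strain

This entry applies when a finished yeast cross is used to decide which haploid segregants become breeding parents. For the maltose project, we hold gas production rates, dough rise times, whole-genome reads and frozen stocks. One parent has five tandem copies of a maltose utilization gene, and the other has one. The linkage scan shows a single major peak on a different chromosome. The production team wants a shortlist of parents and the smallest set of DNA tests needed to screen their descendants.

Most people would first select on the peak marker and leave the array out of the screen. That can discard a useful gain. Repeats may be lost or added between unchanged flanking markers, so a scan can miss a dosage effect, and a segregant chosen for its haplotype may lack the extra copies.

1. Obtain a count for every phenotyped segregant, preferably from the tested culture. Divide mean deduplicated depth over the repeat unit by depth over single-copy flanks. The whole shortlist depends on this step.

2. Plot counts by haplotype. Divide the difference between class means by the parental difference to get f. With a linear effect, f = 0.5 means that the scan needed roughly four times as many segregants, following 1/f². Check sibling subclones and parental reads spanning the array too, since depth averages over cells.

3. Cross-tabulate counts with the peak allele and phenotype every available combination. You cannot rank a combination that is barely represented.

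4. Fit performance = a + b × copies + c × allele + d × copies × allele, separately for gas production and dough rise. Obtain slopes and confidence intervals for both alleles, since extra copies must help in the background you will breed. Refit with counts as categories to find any plateau.

5. Repeat among segregants with the five-copy parent's flanks. This checks whether you should be selecting for dosage or for a neighboring variant.

6. Compare otherwise identical clones of different counts in the responsive background, recounting during the test. Include a one-copy clone, because the benefit may level off early.

7. If dosage helps, shortlist by peak allele and measured count, and screen descendants by quantitative PCR as well as the peak marker. Dismiss the array only if a worthwhile gain is excluded. Little is known about how often any given array changes, so recount chosen stocks before mating.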